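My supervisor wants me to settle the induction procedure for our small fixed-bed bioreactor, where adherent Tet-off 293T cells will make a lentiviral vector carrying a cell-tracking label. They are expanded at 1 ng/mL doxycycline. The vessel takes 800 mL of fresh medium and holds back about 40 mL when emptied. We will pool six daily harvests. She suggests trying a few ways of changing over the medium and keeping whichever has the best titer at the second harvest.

Picking a winner at the second harvest could commit us to the procedure that fills the pool worst. A washed bed can surge around then and drop severalfold afterward, while an unwashed one generally keeps a steadier pace. Disturbed cells are the likely cost of washing, although output can sink with few cells coming off, so clear supernatant wouldn't reassure me.

My default will be to empty the reactor gently and refill it promptly but slowly with warm, doxycycline-free complete medium, without flushing the bed. Is that enough removal? The fraction carried over is 40/(40 + 800), which gives roughly 0.05 ng/mL. The exchange at 24 hours, which I'll throw away, brings it near 0.002 ng/mL, not counting drug in the cells. Daily collection can then start at 48 hours.

I'll log titer, volume and shed cells for all six harvests, and rank runs by Σ(titer × volume) / bed area. Reactor evidence is sparse, so I shouldn't promise her a particular gain. If she wants a washed comparison, I'll replicate it with all other settings matched.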